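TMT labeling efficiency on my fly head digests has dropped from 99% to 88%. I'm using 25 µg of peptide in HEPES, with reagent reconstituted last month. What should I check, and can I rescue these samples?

Your reagent has probably hydrolyzed in storage, and relabeling usually works. First spot a little sample on pH paper, since residual acid is the other common cause. You want pH 8 to 8.5, which 100 to 200 mM HEPES at pH 8.5 should hold.

If the samples are unpooled, add 100 µg of fresh TMT in anhydrous acetonitrile, using the same channel, for an hour at room temperature with peptides near 1 µg/µL. If already quenched, desalt, dry and redissolve in HEPES first. Test one, and if labeling stays low, desalt to remove competing amines.

Pooled samples can't be relabeled without scrambling channels, so use leftover digest, or analyze fully labeled peptides if efficiency is similar across channels.

Store future aliquots dried and desiccated at minus 80°C.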